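Removing one biological activity often takes away another that relies on the same parts. Shortening a protein tail to weaken its hold on the adaptor 14-3-3 also reduces the phosphorylation that the adaptor recognises. In cells, the combined damage makes a moderate drop in affinity look like total failure.

Likewise, HIV integrase uses one patch of residues to bind both viral RNA and a host protein, INI1. Mutating it disrupts both contacts, so the resulting defects cannot be assigned to RNA alone. Both cases call for measuring the supposedly untouched function.

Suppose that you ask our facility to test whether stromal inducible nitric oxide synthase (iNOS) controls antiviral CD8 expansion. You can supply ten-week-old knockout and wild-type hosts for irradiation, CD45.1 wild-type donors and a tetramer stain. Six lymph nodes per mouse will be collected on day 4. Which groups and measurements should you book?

Your transplant could likewise cost two functions while you score only one. Trapping of circulating lymphocytes is your equivalent of phosphorylation or INI1 binding, and losing it would make iNOS seem necessary for expansion.

Unlike those protein defects, this one emerges from a combination, so checking the mutant alone is insufficient. Intact knockouts trap normally and have more specific cells, but irradiated knockout hosts can, on limited evidence, fail to trap and have fewer.

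Book eight groups: both chimeras and both unirradiated genotypes, each infected and uninfected. Request absolute total, bystander and tetramer-positive counts. We will calculate swelling against each type's own uninfected geometric mean, and report specific counts as expansion only where swelling is comparable.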